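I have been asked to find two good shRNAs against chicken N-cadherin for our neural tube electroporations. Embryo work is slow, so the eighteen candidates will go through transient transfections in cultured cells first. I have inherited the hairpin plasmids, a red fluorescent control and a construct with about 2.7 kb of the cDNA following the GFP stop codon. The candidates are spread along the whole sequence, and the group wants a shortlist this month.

Using the inherited construct would save cloning, and it feels fair because every hairpin sees the same RNA. But they would not all cut it in the same place. Sites farther from GFP tend to leave more fluorescence, and a long insert can make good hairpins look ordinary. I could discard my best candidate because of where it binds. The cloning is worth doing.

First I'll map all eighteen sites and cover them with native fragments of about 400–650 bp, leaving out stretches that nothing targets. I want the sites close to GFP, with a few dozen flanking bases retained. Where possible, adjacent fragments will overlap on one site. Each piece goes into its own copy of the same backbone, in the sense orientation, right after the stop codon.

Then I'll co-transfect each hairpin with the reporter containing its site and the untargeted red plasmid. The reporters may differ in brightness, so each needs its own empty-vector and non-targeting wells.

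At 48 hours I'll run flow cytometry and multiply the percentage of positive cells by their geometric mean fluorescence, giving G for green and R for red. With G₀ and R₀ from the matching empty-vector well, percentage knockdown is 100 × [1 − (G/G₀)/(R/R₀)]. I'm looking for more than about 75%, with R/R₀ close to one, since hairpins sometimes raise fluorescence nonspecifically.

Before reporting, I'll plot knockdown against distance from the junction and compare the hairpins measured on two fragments. A downward slope or a disagreement means retesting those sites nearer GFP. Gaps smaller than the disagreement count as ties.

I shouldn't oversell this. The size range comes from narrow evidence in HEK293 cells, and a fragment may fold differently from the whole chicken message. My finalists must also lower native N-cadherin RNA in chicken cells before we open any eggs.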